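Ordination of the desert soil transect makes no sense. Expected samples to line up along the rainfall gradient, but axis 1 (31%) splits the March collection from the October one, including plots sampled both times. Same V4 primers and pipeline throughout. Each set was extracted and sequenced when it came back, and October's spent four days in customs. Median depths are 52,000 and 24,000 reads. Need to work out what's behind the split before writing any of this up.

My best bet is a technical effect, with the four days in customs and the separate extraction and sequencing batches as the main suspects. Real seasonality is also possible, and all three are confounded with collection date. Warm transit matters most if the soil was damp or thawed. If it travelled dry, batch moves to the top.

Depth is unlikely to explain this much, but is quickest to check, so I'll rarefy to a common depth and rerun Bray-Curtis, confirming that both runs were trimmed identically. A split that vanishes at genus level suggests a processing artefact. Then I'll see which taxa drive axis 1. A few fast growers such as Bacillus, Pseudomonas or Massilia rising in October would suggest growth in transit, while taxa shared with blanks would suggest reagents.

The deciding test is to re-extract six to eight paired plots together and sequence them in one run alongside their original extracts. If the old extracts now agree, it was PCR or sequencing. If only the new ones agree, it was extraction. Either way, I'd redo that step in one randomised batch. A persistent split leaves transit or season, which I can probe by holding fresh soil warm for four days.

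Meanwhile, I'll test rainfall within each collection and run a partial dbRDA conditioned on collection. If the gradient holds in both, I can write that up without claiming seasonality.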